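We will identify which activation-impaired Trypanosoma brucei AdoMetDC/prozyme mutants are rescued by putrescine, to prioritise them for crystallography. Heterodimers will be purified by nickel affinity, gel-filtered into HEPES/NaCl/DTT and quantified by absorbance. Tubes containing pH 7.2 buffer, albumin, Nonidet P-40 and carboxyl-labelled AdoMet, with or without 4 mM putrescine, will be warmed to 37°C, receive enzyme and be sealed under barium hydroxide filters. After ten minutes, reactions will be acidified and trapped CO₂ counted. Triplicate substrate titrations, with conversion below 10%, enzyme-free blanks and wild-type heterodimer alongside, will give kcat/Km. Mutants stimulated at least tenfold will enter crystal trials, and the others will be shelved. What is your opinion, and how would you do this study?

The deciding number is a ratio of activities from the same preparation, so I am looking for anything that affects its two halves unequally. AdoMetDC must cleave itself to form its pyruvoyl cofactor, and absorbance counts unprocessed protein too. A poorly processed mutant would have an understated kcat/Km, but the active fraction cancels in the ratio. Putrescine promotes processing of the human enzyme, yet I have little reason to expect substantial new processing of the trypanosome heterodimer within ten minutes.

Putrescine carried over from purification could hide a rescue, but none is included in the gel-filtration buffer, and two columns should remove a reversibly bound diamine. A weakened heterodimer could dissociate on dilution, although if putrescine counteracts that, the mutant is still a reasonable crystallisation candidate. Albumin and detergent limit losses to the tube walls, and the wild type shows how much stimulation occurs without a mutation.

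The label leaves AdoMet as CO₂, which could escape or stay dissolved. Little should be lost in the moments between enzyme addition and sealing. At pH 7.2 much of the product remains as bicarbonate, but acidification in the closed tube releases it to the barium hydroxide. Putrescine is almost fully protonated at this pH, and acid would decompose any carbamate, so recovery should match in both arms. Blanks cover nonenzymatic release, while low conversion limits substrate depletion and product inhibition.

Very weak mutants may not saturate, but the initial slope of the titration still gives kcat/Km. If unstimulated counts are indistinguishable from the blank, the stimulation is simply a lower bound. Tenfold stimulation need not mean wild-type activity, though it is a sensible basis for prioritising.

Which assumption about the two arms is still untested? The enzyme first meets putrescine as the reaction starts, so the ten-minute count represents the stimulated rate only if activation is nearly immediate. Any lag would lower the numerator alone. At 4 mM I would expect fast binding, and reasoning gives no stronger warning than that. There is limited experimental evidence with this enzyme, however, that stimulation appears to build slowly, reaching its maximum after about two hours at 37°C while basal activity holds steady. The cause and the size of the shortfall are unknown, but a rescuable mutant could fall below tenfold. The wild-type heterodimer barely responds to putrescine, so it would not expose this.

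I would preincubate each enzyme with and without 4 mM putrescine for two hours at 37°C, then start with warmed labelled AdoMet. Before shelving anything, I would compare 0, 30, 60, 120 and 180 minutes of preincubation on a responsive mutant, confirming a plateau and a stable untreated rate.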